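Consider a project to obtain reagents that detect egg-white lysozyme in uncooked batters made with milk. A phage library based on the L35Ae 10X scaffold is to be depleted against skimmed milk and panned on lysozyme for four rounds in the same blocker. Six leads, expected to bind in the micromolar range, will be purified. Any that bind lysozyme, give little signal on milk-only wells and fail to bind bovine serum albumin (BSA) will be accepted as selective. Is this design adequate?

The design lacks one essential control. Milk contains α-lactalbumin, a homologue of lysozyme, and clones obtained in this way can bind immobilised, calcium-depleted α-lactalbumin with about the same affinity as their target. Others cross-react but clearly favour lysozyme. Against BSA, both kinds appear selective, and background on milk is not an established predictor of the difference.

Why these clones persist is unknown. Other milk components may conceal α-lactalbumin during panning, or oligomeric clones may scarcely recognise the native protein while adhering to a dense, partly unfolded layer of it. Calcium-loaded α-lactalbumin might give a different result, so the form tested deserves care.

1. List the closest relatives of lysozyme in the blocker and samples. Obtain bovine α-lactalbumin, record its calcium state, and include the native, calcium-loaded form expected in uncooked batter.
2. Immobilise lysozyme, α-lactalbumin and BSA for surface plasmon resonance, and apply each lead to all three at 0.078–10 µM. This is the central step, and it costs only one additional ligand.
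3. Apply unselected L35Ae 10X to the panel at up to 10 µM to establish whether the scaffold already binds.
4. Compare lysozyme and α-lactalbumin affinities separately for all six leads, since they may differ widely.
5. Prepare lysozyme-coated ELISA wells with a homologue-free blocker. Add a subsaturating concentration of binder previously incubated with buffer, soluble lysozyme, BSA or native α-lactalbumin titrated to about 100 µM.

In the last assay, cross-reactivity is confirmed when α-lactalbumin competes and BSA does not. Selectivity is supported when lysozyme is the sole competitor. When even lysozyme fails, binding to plastic or adsorbed protein should be suspected.

Milk blocking and depletion remain reasonable, but acceptance must depend on adequate discrimination against α-lactalbumin as it occurs in batter. If no lead achieves this, first try replacing the blocker and counter-selecting with purified α-lactalbumin, and repeat the measurements before developing the assay.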